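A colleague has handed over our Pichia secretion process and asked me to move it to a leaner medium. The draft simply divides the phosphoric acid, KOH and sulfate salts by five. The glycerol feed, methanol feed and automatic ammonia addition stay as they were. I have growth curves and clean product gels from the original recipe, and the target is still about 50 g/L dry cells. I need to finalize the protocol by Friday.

The acid in basal salts sets the nitrogen reserve, because the ammonia used to neutralize it stays behind as ammonium. With 78 mM phosphoric acid and 14 mM KOH, I get 1.1 × 78 − 14, or about 70 mM. That is the nitrogen in just 12 g/L of dry cells. Everything beyond it depends on a pump that senses only pH.

Our old gels therefore offer little reassurance. In the lean recipe, degradation could begin overnight and leave no product by morning, so waiting for a warning is a poor plan.

I am adding ammonium chloride at 5 g/L when the medium is made up, then titrating with ammonia as usual. This buys nearly 100 mM more ammonium.

The mechanism is unproven and the dose is only a starting point, so I will test ammonium every few hours once glycerol feeding starts and add more if it is running down. Matching supernatants go on reducing gels, since disulfides can hold cut chains together. If cleavage continues with plenty of ammonium, I will try shorter induction and fewer cells.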